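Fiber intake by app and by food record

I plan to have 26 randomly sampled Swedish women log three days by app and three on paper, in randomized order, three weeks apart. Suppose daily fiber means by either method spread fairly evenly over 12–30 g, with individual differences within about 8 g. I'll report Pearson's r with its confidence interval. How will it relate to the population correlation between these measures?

With 26 women, it is fair to ask whether one or two could create the correlation. To do that, a woman would need to sit far from everyone else, say at 50 g on both methods, or disagree sharply with herself, say 12 g on one and 30 g on the other. Your conditions exclude both. An even spread over 12–30 g has a standard deviation of about 5 g, putting the extremes only about 1.7 standard deviations from the mean. Dropping one woman would typically move r by a few hundredths. The distribution is flatter than normal, but its short tails are benign for Pearson's r and may make the usual interval slightly conservative.

Now consider what each participant goes through. She logs three days, returns to ordinary life for three weeks, and then logs different meals, perhaps with more practice or less enthusiasm. She is not in quite the same dietary state twice, so the correlation includes real changes in eating as well as recording error. However, that would also be true of every woman in the population following this protocol, so it is part of the quantity you are estimating. An order effect would need to be several grams to matter much, and a few days of logging are unlikely to produce that three weeks later.

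Your r should therefore be an essentially unbiased estimate of the population correlation between these measures, with a downward bias of only about 0.01. If the differences have a standard deviation of roughly 3–4.5 g, expect r around 0.6–0.8. The main limitation is ordinary sampling error: an observed 0.70 would have a Fisher 95% interval of about 0.43–0.86, and intervals built this way should cover the population value at roughly the stated rate. You can report it as planned.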